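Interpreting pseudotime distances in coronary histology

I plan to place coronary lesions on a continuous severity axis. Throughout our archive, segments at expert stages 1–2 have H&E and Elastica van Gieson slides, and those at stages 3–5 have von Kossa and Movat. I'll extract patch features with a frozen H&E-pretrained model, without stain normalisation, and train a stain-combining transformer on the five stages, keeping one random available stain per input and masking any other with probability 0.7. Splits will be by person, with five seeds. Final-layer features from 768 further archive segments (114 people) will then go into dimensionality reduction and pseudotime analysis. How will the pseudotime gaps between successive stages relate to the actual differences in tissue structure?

An H&E-pretrained encoder responds strongly to colour and texture, and training on stage rewards any feature that predicts the label. Here the stain set perfectly separates stages 1–2 from 3–5. Masking never swaps stains across that boundary, and person-level splits, extra seeds and further archive segments all preserve the confounding.

The gaps therefore will not measure structural difference. The stage 2–3 gap will probably be inflated by the stain change, and its biological share cannot be recovered from these data. Gaps within each group may reflect morphology, but label training and dimensionality reduction distort their sizes. Stain sections from all five stages with a common panel, retrain, and check distances against measured morphology.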